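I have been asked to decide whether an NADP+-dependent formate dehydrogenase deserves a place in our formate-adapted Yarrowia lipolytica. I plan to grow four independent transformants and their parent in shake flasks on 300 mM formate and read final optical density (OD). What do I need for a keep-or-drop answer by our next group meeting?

A tie could mislead me. In one evolved lineage, oxidative stress masks this enzyme's benefit: it adds nothing alone, yet roughly doubles final OD with an antioxidant that leaves the parent unchanged. So I'll replicate every strain with and without 10 mg/L butylated hydroxytoluene (BHT), matching solvent. Extra NADPH isn't a proven cause, and labs differ on whether it raises or lowers reactive oxygen species, so I'll measure those in each strain, later combinations included. If my transformants win only with BHT, I'll keep the construct and overexpress SOD3 or GSR1.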